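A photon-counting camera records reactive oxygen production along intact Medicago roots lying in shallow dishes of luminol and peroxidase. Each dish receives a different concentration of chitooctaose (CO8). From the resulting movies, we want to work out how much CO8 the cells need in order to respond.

Light output depends on the elicitor that survives root chitinases. Assuming first-order cleavage, C(t) = C(0)exp(−kt), with k = ln(2)/half-life. Medicago can halve CO8 in roughly 10 minutes, leaving a quarter at 20, so plotting against C(0) understates sensitivity.

Keeping C(t) near C(0) requires lowering k for the whole movie, because roots continually release enzyme. Therefore, preincubate for 30 minutes in 1 mM acetazolamide, which inhibits chitinases, and maintain that concentration alongside CO8. Loss slows without stopping, and bursts should brighten. Image a solvent-matched series too, and report both curves.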